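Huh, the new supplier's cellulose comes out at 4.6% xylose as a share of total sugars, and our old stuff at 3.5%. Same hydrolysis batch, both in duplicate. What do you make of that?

Most likely the new cellulose simply contains a little more xylan. Both values are ordinary for cellulose made from wood pulp, and a gap of 1.1 percentage points is easily explained by different wood species or purification. Running them together and expressing xylose as a share of total sugars also cancels most moisture, weighing and batch effects.

Look at how closely the duplicates agree. If they were separate hydrolyses and each pair is within about 0.2 points, the difference is probably repeatable. If they differ by half a point or more, or were just repeat injections, run three or four fresh portions of each before quoting it. Glance at total sugar recovery too, because incompletely hydrolyzed cellulose lowers glucose and inflates the xylose share. If both totals are similar and near the dry mass, that's settled.

If the new one runs low or leaves a pellet, it may be one of the coarse, agglomerated microcrystalline grades that need more than an hour in 72% acid. Ball-mill and dry some, then try four hours at room temperature alongside your usual swell. More glucose with unchanged xylose per gram means the share was inflated.

If recovery is fine, for most uses I'd record the value against the lot number and carry on, using the new lot's own glucan content in yield calculations. It does amount to about 30% more xylan, which could matter if you're measuring xylanase activity, inducing enzymes in fungal cultures or comparing small differences in digestibility. In that case, run old and new side by side once in your actual application, and keep a jar of the old material so you can link the two sets of results.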